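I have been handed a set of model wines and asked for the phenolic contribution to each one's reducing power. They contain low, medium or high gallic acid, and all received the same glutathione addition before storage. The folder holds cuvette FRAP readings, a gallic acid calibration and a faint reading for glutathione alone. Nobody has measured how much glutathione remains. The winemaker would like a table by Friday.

I am tempted to subtract the glutathione control, but that would leave the interaction in. A thiol that hardly registers alone can roughly double gallic acid's FRAP signal at twofold excess. My low-phenol wines should suffer the worst relative bias. Could I deduct one or two electrons per thiol for recycling? That tends to undercorrect, and the mechanism is unproven.

I need fresh readings with mercury(II) acetate added before the reagent, removing both the thiol's signal and the interaction. The target is about 2.5 moles per mole of thiol. Since I do not know what remains, I will vary the dose and choose the plateau where the solution stays clear. Too little masks incompletely and too much causes turbidity, and both read high. Mercury is highly toxic, so I must arrange hazardous-waste collection first.

These figures rest on a few pure compounds. In our wine base, I will confirm that mercury leaves the blank unchanged and that a masked standard mixture comes within about 10% of gallic acid alone. Then the masked values can go in the table.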